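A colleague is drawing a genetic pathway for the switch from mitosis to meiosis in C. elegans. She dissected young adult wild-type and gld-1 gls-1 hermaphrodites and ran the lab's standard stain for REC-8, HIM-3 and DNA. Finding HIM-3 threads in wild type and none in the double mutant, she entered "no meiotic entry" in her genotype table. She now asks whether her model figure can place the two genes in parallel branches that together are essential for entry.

Germ cells of gld-1 gls-1 animals can enter meiosis without detectable HIM-3. Removing RNA regulators can erase a marker's signal while the transition still occurs, so the table entry cannot support her model. Her wild-type slide shows only that the antibody works.

Before drawing any branches, she should stain gonads about 24 hours after mid-L4 with phospho-specific anti-SUN-1 (pSUN-1), anti-REC-8 and DAPI. Moving away from the distal tip, she should look for a boundary where nucleoplasmic REC-8 falls sharply and nuclei become crescent-shaped. Nuclear-envelope pSUN-1 beyond that boundary makes the germ line positive, although isolated stained nuclei do not, since they may be dividing. A negative call requires nucleoplasmic REC-8 throughout, with neither meiotic morphology nor meiotic staining. She can use gld-3 nos-3 as a true negative and GLH-2 staining to confirm penetration.

If these readouts show entry, the claim that entry requires at least one of the two genes must go. The HIM-3 failure is known from just one allele combination, so her own restaining should decide the figure.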